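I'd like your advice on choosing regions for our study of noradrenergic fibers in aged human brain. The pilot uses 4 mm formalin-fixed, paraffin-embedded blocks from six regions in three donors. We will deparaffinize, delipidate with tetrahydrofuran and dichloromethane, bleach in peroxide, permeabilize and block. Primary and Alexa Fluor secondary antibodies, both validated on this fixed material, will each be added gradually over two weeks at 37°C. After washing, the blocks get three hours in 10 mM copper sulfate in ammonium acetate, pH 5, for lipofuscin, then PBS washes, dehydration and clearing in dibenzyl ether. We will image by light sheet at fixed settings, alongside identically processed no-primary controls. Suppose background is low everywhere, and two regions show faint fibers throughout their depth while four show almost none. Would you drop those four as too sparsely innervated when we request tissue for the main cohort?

Low background tells you that the bleaching and copper have left little to obscure a fiber, but it cannot tell you how much real signal survived. Your no-primary controls would look equally clean whether the processing spared the label or destroyed it. With even your best regions faint, I would want to account for the missing brightness before reading anything as anatomy.

Poor penetration is an obvious risk in 4 mm blocks, but it should leave a bright rim and an empty center, and your two positive regions have fibers throughout. Antibody failure is unlikely after validation on this fixed material. The peroxide comes before staining, so it should be gone before the dyes arrive, and Alexa Fluor dyes generally tolerate dibenzyl ether well.

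The copper is harder to dismiss, because it goes on after the fluorophores. Copper ions can reduce immunofluorescence along with lipofuscin fluorescence, and three hours at 10 mM is a substantial exposure, though labs report mixed results on whether copper applied after staining costs much signal. Washing may reverse some of that, but nothing in your pilot measures how much. Noradrenergic axons are thin and carry little label, so an even loss of brightness could leave the most strongly labeled fibers just visible and push the rest below detection. At fixed settings, you would get faint fibers in two regions, almost none in four, and low background everywhere. Real differences in innervation could give the same picture, particularly in aged donors, but all three donors share the processing, so their agreement would not separate the explanations.

I can't be sure that copper is responsible, but tissue you never request is hard to obtain later, and the test is small. I would keep all four regions on the list for now. Process adjacent pieces from one faint region and the four nearly empty ones with and without copper, and image them identically, recognizing fibers by their continuous, beaded course among the lipofuscin granules. Consider dropping a region only if it stays nearly empty without copper while the positive region shows clear fibers.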